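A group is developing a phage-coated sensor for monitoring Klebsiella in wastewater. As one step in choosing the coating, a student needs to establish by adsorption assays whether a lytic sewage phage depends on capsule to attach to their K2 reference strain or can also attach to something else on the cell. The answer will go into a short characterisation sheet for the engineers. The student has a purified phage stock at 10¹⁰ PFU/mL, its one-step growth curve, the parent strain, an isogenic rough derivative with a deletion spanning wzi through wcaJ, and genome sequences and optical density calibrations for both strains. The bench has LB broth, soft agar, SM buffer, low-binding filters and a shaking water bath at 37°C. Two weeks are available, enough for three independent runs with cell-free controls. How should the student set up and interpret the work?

An adsorption assay counts phage missing from the liquid, so its meaning depends on where they went. Losses to glass or filters will appear in the cell-free controls. Progeny could replenish the liquid and hide binding, but the growth curve allows sampling to finish well before lysis. Capsule alters the relation between turbidity and cell number, which the separate calibrations cover. The deletion should abolish capsule while sparing O-antigen synthesis, and the genomes will show whether "rough" conceals an additional lipopolysaccharide defect.

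The more serious risk concerns phage that attach and then let go. The customary hundredfold dilution used to stop adsorption can release reversibly bound particles, which are then counted as free. Weak attachment to a second receptor would read as none, although it might matter on a sensor carrying many phage side by side. Whether this phage behaves that way is unknown, but separating cells before dilution costs almost nothing. Shed capsule might also inactivate some phage in the parent culture, though this could not produce false binding to the mutant.

The student should run both strains in LB at 37°C, at about 2 × 10⁸ exponential-phase cells per mL and a multiplicity near 0.001, alongside the cell-free control on three separate days. Samples taken at several times within the latent period should be filtered immediately, undiluted, then diluted in SM and all plated on the parent, since the mutant may not support plaques. Rapid depletion by the parent with none by the mutant supports capsule dependence, while reproducible depletion by the mutant indicates another attachment site. The sheet should give both adsorption rate constants with confidence intervals, wording a negative result as no capsule-independent attachment detected under these conditions.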